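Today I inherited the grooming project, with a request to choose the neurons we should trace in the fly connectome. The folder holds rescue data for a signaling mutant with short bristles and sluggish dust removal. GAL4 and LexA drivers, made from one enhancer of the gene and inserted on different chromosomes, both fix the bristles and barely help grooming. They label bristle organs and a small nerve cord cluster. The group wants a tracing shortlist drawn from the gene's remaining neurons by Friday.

That shortlist assumes the nerve cord cluster has been shown to be insufficient, and I don't think it has. Both drivers carry the same piece of the gene's regulatory DNA. If that piece impairs grooming by itself, I would see these results even with the right neurons supplied, and we would trace the wrong circuit. Normal bristles can't vouch for behavior.

So I first need to dust flies with an intact gene, each driver at its rescue dosage and no effector, beside matched flies without drivers. If both lines groom badly, I'll suspect the fragment and compare the rescues with those baselines too.

Next I need a sparse driver from another locus, harmless alone, whose overlap with the cluster I can confirm using an endogenous reporter. I'll redo rescue and knockdown with the old fragment crossed out completely. If rescue is full and knockdown slows grooming, its gene-expressing cells head the shortlist.

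Nobody knows how often fragments interfere, and clean driver controls would make the other neurons reasonable candidates again. Friday's list stays provisional and includes the cluster.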